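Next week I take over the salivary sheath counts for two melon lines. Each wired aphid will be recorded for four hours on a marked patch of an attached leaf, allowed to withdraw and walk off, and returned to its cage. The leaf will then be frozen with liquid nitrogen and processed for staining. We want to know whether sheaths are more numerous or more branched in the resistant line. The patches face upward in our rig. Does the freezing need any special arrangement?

The direction of the pour matters when an aphid is frozen in the act of feeding and its stylets have to stay behind to mark the site. For tethered aphids on melon, they reportedly do so more often if the leaf is turned insect-side down and the nitrogen goes on top. That kind of work also calls for two or three freezes per usable sample, or more.

In my schedule, however, each aphid has pulled out its stylets and gone back to the cage before any nitrogen is poured. There are no stylets in the leaf to lose. What I am counting is hardened saliva, which remains in the tissue after the insect leaves.

Turning the holder would therefore gain me nothing, and I have no reason to multiply the number of recordings to cover stylet loss. My usual few spares for torn or poorly stained tissue will do. I will leave the rig as it is, pour straight onto the marked feeding face, and stain and count both lines in the ordinary way.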